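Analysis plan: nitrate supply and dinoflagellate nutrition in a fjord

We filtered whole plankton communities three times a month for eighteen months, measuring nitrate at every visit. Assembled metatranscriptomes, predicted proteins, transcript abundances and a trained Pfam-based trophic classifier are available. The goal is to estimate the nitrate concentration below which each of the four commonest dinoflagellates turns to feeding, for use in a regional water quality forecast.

A nitrate threshold will be fitted only to switches that appear with two reference databases and agree with pathway expression. Species bins recover only transcripts resembling the reference, so its gaps read as silent genes and can decide whether a switch appears at all. Varying cutoffs or read depth within one database leaves those gaps in place.

1. We will check EukProt and PhyloDB for our four species, add transcriptomes for missing local taxa, and record shared sources, which weaken the value of agreement.
2. Proteins will be searched against each database separately under identical settings. Best hits above 90% identity will define bins, as an unvalidated starting point.
3. For each species, sample and database, we will build a Pfam expression profile, retain the model's features, enter zeros for missing ones and apply the training scaler. Only profiles passing the model's completeness rule, such as more than 800 expressed Pfams, will be classified.
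4. Each month will receive its majority call within each database.
5. The two series will be plotted together, with separate symbols for conflict and insufficient data. A switch found in only one stays unresolved, and we will compare those bins' contigs and detected features.
6. Transcripts per million will be summed by KEGG pathway within each bin. Photosynthesis and carbon fixation will be tracked against digestion, fatty acid degradation and autophagy, which only suggest feeding because phototrophs also use them.
7. Agreed calls will also be checked against these pathways and each species' biology. A heterotrophic call alongside active photosynthesis leaves mixotrophy open.

Thresholds will remain predictions until ingestion is measured. Evidence on database effects is narrow and does not establish how often calls reverse, which database is better or whether pooling helps. Step 5 will show how sensitive our own species are.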